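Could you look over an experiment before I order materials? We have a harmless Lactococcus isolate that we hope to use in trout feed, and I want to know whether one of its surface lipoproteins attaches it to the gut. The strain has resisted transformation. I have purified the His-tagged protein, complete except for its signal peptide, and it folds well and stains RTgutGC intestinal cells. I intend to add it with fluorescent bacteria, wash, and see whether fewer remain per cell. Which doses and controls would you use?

Settle which protein to add before choosing doses. Yours may still stick to Lactococcus and so tie extra bacteria to the trout cells. This bridging can raise adhesion tenfold or more, burying any competition. Good folding and a missing signal peptide do not exclude it.

1. Test binding to intact bacteria and trout cells separately by flow cytometry, with antibody-only controls. If the bacteria stay at background, keep your present protein.
2. If both stain, use a predicted structure to express the ligand-binding domain alone, first trying removal of the N-terminal region.
3. Retest, adjusting the boundaries until the fragment binds only the trout cells. This check matters most, because even weak bacterial binding can increase adhesion.
4. Run fragment, full-length protein and an irrelevant protein in parallel at 0.1–10 µg/ml, added with bacteria for one hour. Go higher if the fragment has not saturated the cells.
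5. Calculate R as bacteria per cell divided by the control value. Percent inhibition is 100 × (1 − R).

R below one for the fragment and above one for the full-length protein supports bridging and a role in attachment. Paralogs could share the blocked sites, so confirm genetically if that becomes possible.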